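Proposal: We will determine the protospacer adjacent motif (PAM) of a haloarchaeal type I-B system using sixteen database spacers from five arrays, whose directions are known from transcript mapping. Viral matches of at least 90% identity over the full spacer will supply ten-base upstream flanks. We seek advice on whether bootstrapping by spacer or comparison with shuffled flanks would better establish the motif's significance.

Review: Reversed arrays would be the customary objection, but the transcript mapping answers it. Both proposed tests, however, take for granted an edge computed from sparse data. Resampling cannot reveal an offset that all the observations share.

With about four repeats per array, annotation can assign part of the repeat to every spacer, probably because the outermost copies are degenerate. Eight such bases would bring about six mismatches, putting most true targets below 90%. If they lay at the 5′ end, surviving hits would yield flanks that skip the PAM, and either test could suggest that there is no motif.

I favour bootstrapping by spacer, once the database boundaries have been verified. The authors should align distinct spacers of each repeat family at their 5′ and then their 3′ ends, and report the commonest base's frequency by column. Any terminal block of nearly invariant positions should be restored to the repeat, and the internal repeats checked for agreement. The search and the statistics should both use those corrected spacers.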